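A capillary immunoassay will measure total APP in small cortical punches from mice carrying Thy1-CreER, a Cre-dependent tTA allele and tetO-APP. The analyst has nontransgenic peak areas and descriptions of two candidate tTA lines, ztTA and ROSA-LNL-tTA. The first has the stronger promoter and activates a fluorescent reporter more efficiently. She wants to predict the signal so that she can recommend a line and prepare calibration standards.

Consider how the peak arises. Let E be endogenous APP, r the fraction of cells that excise the stop cassette, t the fraction of those making enough tTA, and p the fraction of those activating the responder. If A is the APP added when all cells respond, fold expression is approximately

F = 1 + r × t × p × A/E.

Scaling by reporter efficiency assumes that these factors carry over between crosses. However, a new driver or responder can change them, and if any becomes zero, F equals 1 whatever the promoter.

The prediction must therefore come from the closest complete cross. With neuronal CreER and tetO-APP, expect about 1 from ztTA and 2 to 3 from ROSA-LNL-tTA. She should recommend ROSA-LNL-tTA and prepare standards spanning 0.5–4 times endogenous, covering both failure and success.

This default rests on little evidence, and which step fails is unknown. Before breeding widely, she should confirm human APP in about four induced triples using 6E10 and a positive lysate, then calculate F as APP/GAPDH divided by the nontransgenic mean ratio.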